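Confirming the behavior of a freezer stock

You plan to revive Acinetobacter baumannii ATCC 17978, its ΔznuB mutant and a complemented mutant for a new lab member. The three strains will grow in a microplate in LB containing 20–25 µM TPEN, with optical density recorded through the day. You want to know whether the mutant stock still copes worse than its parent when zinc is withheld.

Run this assay as planned, with no extra manganese. The mutant's defect can be hidden in a different assay, where calprotectin is tested in Chelex-treated RPMI with manganese and zinc both scarce and wildtype also grows poorly. There, the main series needs 25 µM manganese and no added zinc, plus a check that manganese opens a gap that zinc closes, since labs' results disagree.

Your cells will be in LB with TPEN. The mutant already falls behind wildtype under those conditions, so the ordinary procedure applies.

1. Streak all three stocks, and start overnight LB cultures from separate colonies to provide independent replicates.
2. Prepare LB with 20 µM and with 25 µM TPEN, using one batch of broth throughout.
3. Prepare LB without TPEN, matching the amount of solvent in all conditions. This supplies each strain's baseline.
4. Prepare rescue medium containing TPEN and 50 µM zinc. This tests whether zinc reverses the inhibition.
5. Adjust the cultures to the same density and dilute them equally into each medium. Leave some wells uninoculated as blanks.
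6. Incubate at 37 °C with shaking, reading optical density at regular intervals until the untreated cultures level off.
7. Subtract the blanks and inspect the curves. At one common time point, divide each treated reading by the same strain's reading without TPEN.
8. Compare the strains. Expect the mutant to lag in TPEN, zinc to rescue it fully, and complementation to restore most of its growth. A small remaining shortfall in the complemented strain is normal.

If the mutant does not lag, recheck the TPEN concentration and the identity of the stock. If it lags and both rescues work, accept the stock and hand the strains over.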